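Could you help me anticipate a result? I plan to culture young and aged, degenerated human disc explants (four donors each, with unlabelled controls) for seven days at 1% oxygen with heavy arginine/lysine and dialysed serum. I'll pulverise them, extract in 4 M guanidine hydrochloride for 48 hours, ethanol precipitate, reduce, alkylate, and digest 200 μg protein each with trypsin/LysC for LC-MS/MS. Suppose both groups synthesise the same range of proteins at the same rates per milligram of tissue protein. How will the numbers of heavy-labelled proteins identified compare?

Let's start with what differs besides synthesis. Aged disc is more cross-linked and glycated, so it may extract and digest less well. But we load 200 μg from each sample, which cancels a general drop in yield. To lose heavy identifications, we would need selective loss of new protein. The heavy molecules are at most seven days old, with little time to accumulate that damage, and pulverising followed by 48 hours in guanidine should release them well from both groups.

What doesn't cancel exactly is the denominator. Synthesis is equal per milligram of tissue protein, whereas we load extracted protein. If more old matrix stays in the aged pellet, the heavy share actually rises. If the aged extract carries more soluble fragments and plasma proteins, it falls. Fibrillar collagen stays largely insoluble in both, though, and identification counts change less than proportionally with abundance. We would probably need a severalfold net shift to open a large gap, and modest, partly opposing shifts are likelier.

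So we should expect broadly similar numbers of heavy-labelled proteins, with donor scatter and turnover among identifications near the detection limit. Extraction yields and total light identifications will show how comparable the samples were, and the unlabelled controls will give us the false heavy rate.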